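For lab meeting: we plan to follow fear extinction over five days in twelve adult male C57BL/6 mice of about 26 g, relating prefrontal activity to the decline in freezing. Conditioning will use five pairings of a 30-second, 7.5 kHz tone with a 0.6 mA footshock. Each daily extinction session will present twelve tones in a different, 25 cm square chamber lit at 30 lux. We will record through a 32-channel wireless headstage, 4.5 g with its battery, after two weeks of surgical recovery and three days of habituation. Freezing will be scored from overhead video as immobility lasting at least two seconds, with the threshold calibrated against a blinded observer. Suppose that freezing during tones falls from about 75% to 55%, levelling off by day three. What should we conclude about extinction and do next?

The tempting conclusion is that extinction is partial and stalls by day three. That requires the remaining immobility to be fear of the tone.

Incomplete extinction is plausible, since five pairings at 0.6 mA produce a strong memory and C57BL/6 mice can extinguish slowly. Too little exposure is a weaker explanation, because it predicts continued decline across the sessions. Two weeks of recovery makes surgical pain unlikely, and 30 lux is hardly threatening. The different chamber should reduce contextual fear, although some could generalise.

The headstage is harder to dismiss. It weighs 4.5/26, or about 17%, of body mass, with no tether to counterbalance it and any implant weight still to add. Three days of habituation doesn't establish that mice move normally under that load. As fear and exploration wane in a small, increasingly familiar chamber, a burdened mouse may simply sit still, and every two-second rest counts as freezing. The blinded calibration doesn't settle this, because observer and software could both mistake rest for freezing from overhead.

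The risk is therefore that fear keeps falling while measured freezing meets a floor. Prefrontal activity also varies with movement, so a convincing neural correlate could share the same confound.

Your videos already contain a cheap test. If immobility just before the tones is low and jumps at tone onset, residual cue fear is credible. If it is also near 55%, the plateau says little about the tone. That comparison alone wouldn't separate load from generalised fear, whereas mice running without the load would help to do so.

I would conclude only that immobility during tones declined, and hold off on claiming an extinction plateau or its neural correlate. First, score the 30 seconds before each tone on every day, including before the first tone. Second, run a small implanted group through the same protocol without the headstage, ideally before committing all twelve mice. I expect the loaded mice to show more baseline immobility and the unloaded mice to fall further. I am fairly confident that this weight will reduce movement, but much less sure that it explains the whole plateau.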